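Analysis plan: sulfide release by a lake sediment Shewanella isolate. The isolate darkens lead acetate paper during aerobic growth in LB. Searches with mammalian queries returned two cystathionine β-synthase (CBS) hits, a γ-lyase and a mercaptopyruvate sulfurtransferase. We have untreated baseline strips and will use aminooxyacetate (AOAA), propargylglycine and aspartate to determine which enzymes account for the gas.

We will interpret staining as production minus consumption. Scoring only decreases would miss a likely outcome, because bacterial CBS hits are often the cysteine synthases CysK and CysM. These consume sulfide and depend on pyridoxal phosphate, which AOAA attacks.

We will first classify each hit by its annotated reaction. If the CBS hits are cysteine synthases, we predict that 50 μM AOAA will increase H₂S, even in LB. If the γ-lyase dominates production, 7.5 mM propargylglycine should sharply reduce staining, while 3 mM aspartate should do little.

Strips containing 2% lead acetate will be exposed for about 20 hours, with untreated controls kept below saturation. We will normalize to cell density, quantify by methylene blue, use two-sided tests and titrate active inhibitors.

A rise with both AOAA and cysK deletion, with the latter reversed by complementation, will indicate a sink. Our prediction rests on one species, *S. oneidensis*, where CysK inhibition is only inferred. We will therefore also check whether AOAA adds little in the mutant.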